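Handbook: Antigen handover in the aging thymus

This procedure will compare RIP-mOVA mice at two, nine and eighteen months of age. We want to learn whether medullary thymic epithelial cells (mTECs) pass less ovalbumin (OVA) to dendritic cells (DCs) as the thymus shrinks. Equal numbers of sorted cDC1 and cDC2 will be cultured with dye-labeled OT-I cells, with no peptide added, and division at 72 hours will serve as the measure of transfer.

OT-I cells divide when a DC displays OVA peptide, whether the DC collected the protein or synthesized it. Division therefore measures transfer only if DCs make no OVA. In RIP-mOVA you cannot assume this, because ordinary RT-qPCR detects Ova transcripts in multiple medullary antigen-presenting subsets. An apparent age effect on transfer could be a change in the DCs' own expression.

1. At each age, sort mature, MHC-II-high mTECs, cDC1, cDC2 and any other population you will assay. Reserve cells for RNA, since each population needs its own answer.
2. Run ordinary Ova RT-qPCR. Include no-reverse-transcriptase reactions to catch DNA, nontransgenic cells to catch nonspecific signal, and an epithelial marker such as Epcam to catch mTEC carryover. Use our own animals and primers, as it is unknown how far the broad signal holds across colonies and primer pairs.
3. If the negative controls are clean and only mature mTECs are positive, start the cocultures without strand testing. DCs that present OVA but lack its transcript have acquired it, though this does not say from which cell.
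4. If DCs are positive beyond carryover, first try strand-specific RT-qPCR for both strands. The signal may be antisense RNA, which encodes no OVA but looks the same in the ordinary assay. Include a no-primer reverse transcription control to reveal cDNA made without the strand-specific primer.
5. For those positive subsets, also combine sense Ova in situ hybridization with cell markers. Sense RNA appears in sparse medullary cells in this line, which fits mature mTECs without clearing DCs. Neither follow-up is proven to resolve the signal.

Report an age effect on transfer only where the DCs lack transcript or sense expression has been excluded. Otherwise, report it as a change in presentation, or, if secreted antigen will serve, age a cohort of RIP-OVAhi mice, whose signal is confined to mature mTECs.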